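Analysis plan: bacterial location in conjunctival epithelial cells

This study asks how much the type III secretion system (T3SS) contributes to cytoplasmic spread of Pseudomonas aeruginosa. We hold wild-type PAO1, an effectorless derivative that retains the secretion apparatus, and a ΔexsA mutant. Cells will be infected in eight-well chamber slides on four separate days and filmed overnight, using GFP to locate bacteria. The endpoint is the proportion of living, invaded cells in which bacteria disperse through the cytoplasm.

Labels will be assigned by secretion competence, because this choice can change the endpoint itself. Wild type and the effectorless strain will carry a T3SS-promoter GFP reporter and receive no inducer. Only ΔexsA, which cannot activate that reporter, will carry arabinose-inducible GFP. Inducing every strain would keep antibiotic-killed bacteria dark, but it can also reduce secretion and spread. Since ΔexsA remains vacuolar regardless, this would tend to understate the contrast.

A pilot will measure that bias locally, as the evidence rests on one background and one construct. We will compare spread in wild type under each label. We will also grow wild type with and without the inducible plasmid, each with and without arabinose, trigger secretion with 2 mM EGTA, and compare precipitated supernatant proteins on a gel, normalized to culture density. A shared label will be acceptable only if secretion and spread are both preserved. Similar brightness, viable counts or host death will not suffice, and we will not assume that less arabinose solves the problem.

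Each main experiment will follow these steps.

1. We will infect at a multiplicity of 10.
2. At 3 hours, we will change to medium with 200 µg/mL amikacin and propidium iodide.
3. At 3.5 to 3.75 hours, we will bring only the ΔexsA wells to 1% L-arabinose by diluting a 10% stock tenfold.
4. We will image hourly from 4 to 20 hours.
5. Among invaded cells excluding propidium iodide, we will calculate the fraction with spread for each strain, hour and day.

Brightness will not be compared across promoters. Reporter results will be described as applying to T3SS-expressing bacteria, since T3SS-off bacteria go unseen and the vacuolar population is undercounted. Inside/outside antibody staining of parallel fixed wells will supply the whole distribution. We will apply no correction factor, and will acknowledge that heavy GFP expression could affect ΔexsA too.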